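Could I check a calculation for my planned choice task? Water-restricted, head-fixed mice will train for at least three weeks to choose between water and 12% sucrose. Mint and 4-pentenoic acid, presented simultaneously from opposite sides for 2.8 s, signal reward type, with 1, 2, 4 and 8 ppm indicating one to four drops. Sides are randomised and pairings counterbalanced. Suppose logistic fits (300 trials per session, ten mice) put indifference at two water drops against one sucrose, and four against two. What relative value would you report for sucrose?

Let's start with the arithmetic. At indifference, the two offers have equal value, so we divide water drops by sucrose drops. Both 2/1 and 4/2 give two.

This method comes largely from monkeys reading clear visual cues, and it assumes that the animal knows what each offer is. Our mice must read concentrations of two simultaneous odours, so we should ask whether faint cues get missed. If the 1 ppm cue were missed often enough to set the first indifference point, we would expect the ratio to change when sucrose is signalled at 2 ppm. It stays the same. Three weeks of training and 2.8 s of sampling also make serious confusion less likely, and counterbalancing stops one odour's salience from consistently favouring sucrose.

Could the mice simply be comparing intensities? Our first point pits 2 ppm for water against 1 ppm for sucrose, while the second pits 8 against 2. The concentration ratio doubles while the drop ratio holds, which is what we expect if they have learned the amounts.

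We would report a relative value of about 2: one drop of 12% sucrose is worth two equal-sized drops of water under this restriction regime, with the interval calculated across the ten mice.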